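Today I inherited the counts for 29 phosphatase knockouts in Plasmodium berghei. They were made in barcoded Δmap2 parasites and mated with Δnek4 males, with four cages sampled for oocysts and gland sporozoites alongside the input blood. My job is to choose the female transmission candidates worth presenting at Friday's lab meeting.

Before choosing any, I need to know whether the parent line behaves neutrally after fertilization. I will plot map2 barcode reads over map2 plus target reads for every sample. With two barcodes per mutant, that should give one half throughout. However, Δmap2 tends to sit tightly there in blood, then sink and fluctuate in midguts and glands. Support for this is limited, so my own plot matters. If it shows that pattern, I will not assume bad sequencing. I will label the candidates provisional and propose repeating in Δhap2, piloted through to glands.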